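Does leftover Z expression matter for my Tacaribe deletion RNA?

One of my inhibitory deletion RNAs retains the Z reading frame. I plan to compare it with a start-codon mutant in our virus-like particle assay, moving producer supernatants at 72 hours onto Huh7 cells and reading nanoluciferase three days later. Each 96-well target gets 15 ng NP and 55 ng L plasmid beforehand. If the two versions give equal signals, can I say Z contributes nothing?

Best answer: Not from those wells alone. That much NP and L in Huh7 targets largely hides interference by Tacaribe deletion genomes, even though the supernatant holds less minigenome. Your constructs could differ and still both resemble the uninhibited control.

Split each supernatant, including one made without deletion RNA, between untransfected cells and your helper-supplied cells. The untransfected set will be much dimmer, so check it with the control supernatant neat and at 1:3, 1:10 and 1:30. Wash after uptake, read spare wells immediately for carried-over enzyme, and use supernatant from producers lacking L for background. You want final readings that clearly beat both controls and fall with dilution. Failing that, try helpers at the producer dose scaled by well area, titrating to the least that gives a clear signal.

Confirm that the parent RNA inhibits before interpreting the mutant. Any difference could reflect delivery, continued interference in the targets, or both. Once the untransfected wells pass, judge Z's contribution by comparing the two constructs there.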